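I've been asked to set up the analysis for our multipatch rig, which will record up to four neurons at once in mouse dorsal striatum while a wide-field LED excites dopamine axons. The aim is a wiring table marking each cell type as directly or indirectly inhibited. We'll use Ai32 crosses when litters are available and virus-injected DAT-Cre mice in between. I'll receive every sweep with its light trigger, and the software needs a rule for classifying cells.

Most people would start with one latency cutoff for the whole table. That would mislead me, because these inhibitory currents start later with Ai32 than with viral channelrhodopsin. A cutoff tuned on injected mice could label direct Ai32 responses indirect, and adding pipettes does nothing to change that. Weaker expression is the leading explanation, but either route might alter how terminals fire or release.

The important design choice is to devote one pipette to a spiny projection neuron, a known direct target. Every unknown cell then has a reference sharing its expression route, slice and flash.

I'll hold conditions constant too: 1 ms of 473 nm light at 5 mW/mm², every 30 seconds, at 32–34°C. The bath gets 10 μM each of NBQX and R-CPP against fast glutamate transmission, and 2 μM CGP55845 against GABA-B modulation. These settings are serviceable, with no claim to being best, and they leave the offset in place.

The software will find the interval from flash onset to current onset in each sweep, then store each channel's mean, standard deviation and failure count. Mean latency and jitter get separate comparisons with the reference. Jitter is low under both routes in dorsal striatum, so it would never warn me about a steady lag. Latency summaries will stay divided by route, while amplitude, kinetics and rundown, which are similar for these currents, can be combined.

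Is this sure to classify every cell correctly? No. It keeps the route offset out of the comparison whatever its cause, but matching latency and low jitter only support a direct connection. If a cell is late, erratic and prone to failures, I'll suspect marginal or polysynaptic activation and first vary the LED power.

I'll build the rule around the same-route reference and label matching cells “consistent with direct input.”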